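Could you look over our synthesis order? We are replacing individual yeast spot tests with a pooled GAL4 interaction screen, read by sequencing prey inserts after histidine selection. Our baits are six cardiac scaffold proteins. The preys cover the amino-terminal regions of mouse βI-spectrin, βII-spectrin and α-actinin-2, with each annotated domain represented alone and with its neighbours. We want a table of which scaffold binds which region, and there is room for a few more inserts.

Your table could list real partners as nonbinders. In β-spectrins, the first helix of the second calponin-homology domain, CH2, can suppress binding even without CH1. Every insert with a complete CH2 retains it, and deeper sequencing will not remove that bias.

1. Mark individual helices on a structure or alignment, and transfer known activating cuts between relatives.
2. Add preys lacking both CH1 and the first CH2 helix. This is the change that matters most. For βII, order 185–411, which keeps the rest of CH2, the linker and the first repeat, since sites can cross those junctions. Align βI to place its cut. For α-actinin, treat the cut as a hedge beside intact domains, because the evidence comes from β-spectrins.
3. Match each with a prey that restores the helix, such as βII 169–411. This tests inhibition and serves partners needing all of CH2.
4. Include a short junction fragment, such as 231–349, or the whole region if a bait might bind CH1.
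5. Select across 0–200 mM 3-aminotriazole, including 1, 2, 5 and 10 mM, and compare each insert with its abundance before selection. Retest hits individually. Tolerance gives only a ranking, and the useful doses in GAL4 may differ from those in LexA.
6. Add random fragments if you can. For each bait, the shared region runs from the largest start to the smallest end among positives from one protein, though it may not bind alone. If many positives never extend past some residue, suspect an inhibitor beyond it and build matched constructs to exclude library bias.
7. Blot weak preys for expression. Check truncated hits for stickiness using equivalently cut paralogues and bait point mutants.

Finally, test relevance in heart cells separately, since a strong yeast interaction may neither survive a pull-down nor be needed for function.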